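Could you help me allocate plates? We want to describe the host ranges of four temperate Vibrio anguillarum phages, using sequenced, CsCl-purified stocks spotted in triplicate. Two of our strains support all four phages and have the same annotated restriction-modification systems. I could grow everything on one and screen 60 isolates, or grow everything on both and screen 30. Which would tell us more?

Your first design samples many targets but gives each phage only one history. Conditions during growth can leave a state that persists into a later test, so what looks like a fixed ability may belong to that preparation alone. Cell biologists meet this when a cancer line kept for days in low serum barely forms colonies afterwards, even in agar with full serum. The reason is unknown.

For a phage, the preceding culture is the bacterium that made it, which probably affects the methylation of its DNA. If you happen to choose a host that yields narrow stocks, 60 isolates will give you a more precise figure that still greatly understates the attainable range.

Take the second design. The propagation host can shift spot-test coverage severalfold, even from roughly a tenth of a panel to seven tenths, and your sequencing, purification and matching gene lists offer no assurance against it. Grow each plaque-purified phage on both strains and test all eight stocks together at equal titre, scoring zones as clear, turbid or absent. Report eight ranges, and compare one phage with another only where they share a producing strain.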